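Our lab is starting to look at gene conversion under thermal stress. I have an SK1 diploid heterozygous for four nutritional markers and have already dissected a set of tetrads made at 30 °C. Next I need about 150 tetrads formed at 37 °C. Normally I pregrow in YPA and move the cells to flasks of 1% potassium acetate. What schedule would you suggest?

Replace the flasks with sporulation plates. So near its heat limit, SK1 barely sporulates in liquid, yet most cells form asci on agar. You should not need milder or shorter heating. Repeat the 30 °C set on plates too, or method will be confounded with temperature.

The evening before, inoculate three colonies separately into 5 mL YPD at 30 °C. Next morning, spin gently for two minutes and resuspend in 450 µL sterile water. Spread 150 µL portions on 2% agar containing 1% potassium acetate, 0.1% yeast extract and 0.05% glucose. Leave out the YPA step.

After ten days at each temperature, scrape a quarter lawn into 1 mL water and examine it within three days. Count 200 or more cells twice, recording four-spored asci separately because heat can increase incomplete ones. Dividing 150 by their fraction of all cells tells you how many cells to search. Check viability on about 24 tetrads per condition before dissecting the rest.

Support beyond SK1 is limited, so try any other strain both ways first.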